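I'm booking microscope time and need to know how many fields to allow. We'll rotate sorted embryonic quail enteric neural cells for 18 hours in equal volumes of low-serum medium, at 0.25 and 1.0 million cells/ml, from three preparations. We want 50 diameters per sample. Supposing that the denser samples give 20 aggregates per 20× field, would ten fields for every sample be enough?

Your ten fields depend on scaling a count in proportion to the material supplied. That works only if each object contains the same amount at both inputs. Objects that limit their own growth needn't do so: at high concentration, many may begin simultaneously, divide the supply into small portions and then stay separate. Scaling down from such a sample promises too many objects in the dilute one.

Whether or not that is the mechanism, your cells make aggregates of similar diameter from about 0.17 to 0.5 million cells/ml and smaller ones at 1.0 million. Dividing 20 by four gives five per field in the sparse samples, but expect fewer. If dense aggregates were, say, 20% narrower, with equal incorporation and packing, total counts would differ nearly eightfold. Ten fields might then supply only about half the diameters you need.

Book on the basis that aggregate number changes more than proportionally across this range, because size changes too. The magnitude is poorly established, so first run a pilot at both densities. Let the aggregates settle for five minutes, transfer the bottom 20 µl to a non-adhesive dish and swirl to centre them. Confirm that 20× resolves the small ones in the dense sample. Then divide 50 by the count per field in the sparse sample itself. If that count were 2.5, you would book time for at least 20 fields for each sparse sample.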